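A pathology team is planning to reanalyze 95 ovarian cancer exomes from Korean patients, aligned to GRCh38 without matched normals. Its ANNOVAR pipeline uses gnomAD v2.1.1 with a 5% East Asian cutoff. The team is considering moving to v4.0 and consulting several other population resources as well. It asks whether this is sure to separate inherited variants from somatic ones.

**1. What can go wrong if the team changes nothing?**

The older annotation can miss very common alleles. These escape the cutoff and can appear to be recurrent cancer mutations. The direct evidence is confined to a long in-frame insertion in LNP1, and liftover is only a possible explanation. Whatever the reason for a missing entry, it does not establish that an allele is rare.

**2. Is the proposed change sure to work?**

No. In this kind of Korean pipeline, expect v4.0 exomes to remove around a quarter more distinct coding and splice variants, with other sources adding modestly. However, the extra removals may include artifacts listed as common, and an overall gain in accuracy is not established. Rare inherited variants will also pass a 5% filter. Roughly half of the combined removals can be uncommon in a small local set of normals, though this does not show that they are somatic.

**3. How should the team proceed?**

Above all, it should normalize the calls and adopt v4.0 or later, preserving the difference between missing and zero. It should then filter alleles over 5% in any ancestry-matched source among gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and KOVA 2. Removals should be tagged and retained, with known somatic hotspots protected.

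Highly recurrent survivors need individual lookups, and shortlisted variants need a further 5% check in KRGDB. Comparable normals should go through the same pipeline for comparison. Candidates with allele fractions of 40–60% in more than half their carriers should be flagged as possibly germline, pending matched normals.

Finally, the team should compare both releases on identical calls. It should review newly removed variants as possible artifacts if they are quality-flagged, sparsely genotyped or common in exomes alone. It should rerun its analyses without those that pass quality filters and are common in genomes or local normals.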